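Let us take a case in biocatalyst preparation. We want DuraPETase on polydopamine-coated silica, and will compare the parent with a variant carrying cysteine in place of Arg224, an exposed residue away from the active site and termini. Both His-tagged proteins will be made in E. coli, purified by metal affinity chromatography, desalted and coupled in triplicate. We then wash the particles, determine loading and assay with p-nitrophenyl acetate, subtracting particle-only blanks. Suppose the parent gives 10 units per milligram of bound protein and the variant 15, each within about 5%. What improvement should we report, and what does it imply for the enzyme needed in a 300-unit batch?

If the batch fell short despite clean blanks and tight triplicates, where would I look? I would start with loading, since a protein-specific error there would reproduce perfectly. Losing an arginine can alter the Bradford response, and gaining a cysteine can alter the bicinchoninic acid response. But the variant's bound mass would have to be underestimated by a third relative to the parent's, and one substitution in nearly 300 residues should shift it by a few percent at most.

Next I would suspect ester cleavage that bare particles cannot reveal. Imidazole hydrolyses p-nitrophenyl acetate, but both preparations are desalted and washed. The new thiol could attack the ester too, but it would react slowly and roughly once, if polydopamine had not already captured it. Neither plausibly supplies five extra units per milligram.

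I would therefore report 1.5-fold higher immobilised specific activity on p-nitrophenyl acetate, a 50% gain with an uncertainty of roughly 0.1 in the ratio. A 300-unit batch needs about 20 mg of bound variant instead of 30 mg of parent, one third less, with the amount to purify depending on each coupling yield. I would not extend that figure to PET degradation or attribute it to orientation without further measurements.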